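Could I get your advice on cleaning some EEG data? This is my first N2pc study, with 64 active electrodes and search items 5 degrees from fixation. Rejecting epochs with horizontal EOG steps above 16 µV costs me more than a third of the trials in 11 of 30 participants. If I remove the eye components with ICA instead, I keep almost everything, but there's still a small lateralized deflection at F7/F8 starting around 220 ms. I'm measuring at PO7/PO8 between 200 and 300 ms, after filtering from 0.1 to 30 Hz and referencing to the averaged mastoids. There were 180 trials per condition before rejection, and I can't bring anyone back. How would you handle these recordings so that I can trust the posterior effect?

I'd combine ICA with more lenient rejection. The F7/F8 deflection probably reflects residual saccades, and ICA can't undo the retinal shift they cause.

Your 16 µV threshold corresponds to about 1 degree and may be catching noise, whereas a full saccade to an item gives about 80 µV. Flag steps above roughly 32 µV in the uncorrected bipolar HEOG, only from stimulus onset to 300 ms, and drop those trials from the ICA-corrected data.

Then average the surviving uncorrected HEOG by target side. Aim for residual deflections under about 3 µV, tightening the threshold or excluding participants where needed. Set these rules before comparing conditions.

You can trust the effect if it peaks posteriorly, doesn't track residual HEOG, and holds under strict rejection in your 19 cleaner participants.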